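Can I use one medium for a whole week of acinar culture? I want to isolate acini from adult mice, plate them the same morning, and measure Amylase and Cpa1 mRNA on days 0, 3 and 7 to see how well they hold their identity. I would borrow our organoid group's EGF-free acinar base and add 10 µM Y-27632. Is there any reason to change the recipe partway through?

One medium will do, because you are plating freshly isolated acini.

A change of recipe matters when mouse acinar cells have been expanded into duct-like organoids and need to regain enzyme expression. Those cultures get 10 µM dexamethasone and 0.2 µM picropodophyllin for four days, then four days without. Leaving both drugs in costs them the strong late rise in Amylase and Cpa1 mRNA.

Your cells are acinar from the outset and need neither drug. A single maintenance medium preserves their identity for at least seven days, which covers your last sample.

Check that the borrowed base is Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine, 1 mM nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. Add your 10 µM Y-27632, save RNA at plating, and compare the later samples with it. Use that same recipe at every feed through day 7.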